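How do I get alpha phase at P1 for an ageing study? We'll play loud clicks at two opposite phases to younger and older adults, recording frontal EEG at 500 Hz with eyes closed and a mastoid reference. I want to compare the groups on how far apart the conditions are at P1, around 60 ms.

You're measuring just ahead of a large transient whose size may differ between groups. Any estimator that uses subsequent samples can turn that size difference into an apparent difference beforehand. Whichever group has larger click responses relative to alpha could seem to lose more separation, inviting a false story about ageing or poorer targeting.

So avoid the customary zero-phase filter here. It can put conditions about 40° apart at P1 when a causal method gives about 170°, probably because later evoked activity seeps backward. This can happen with flawless onset phases and doesn't mean the clicks missed.

Measure each person's alpha frequency f and P1 latency. End each raw window at that latency, apply the endpoint-corrected Hilbert transform with a causal 0.75f–1.25f band, and take the last angle. Compare groups on those values, which mainly show where prestimulus alpha was heading, and check targeting separately at onset.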